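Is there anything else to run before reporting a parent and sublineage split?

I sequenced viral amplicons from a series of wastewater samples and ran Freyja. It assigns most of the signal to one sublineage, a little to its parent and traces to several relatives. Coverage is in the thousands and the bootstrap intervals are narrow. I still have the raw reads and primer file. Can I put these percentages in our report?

**Best answer:** Refit them first. Your intervals show that the answer is repeatable given Freyja's barcodes, but they cannot show whether those barcodes match your sample. Each lineage gets just one, while its circulating members have picked up other mutations. If some parent genomes share mutations with the child, the child can get credit for them. Errors can also run the other way or create trace relatives, however deeply you sequence.

Run WEPP with your reads, primers, reference genome and a full, lineage-labeled mutation-annotated tree for your dates, ancestors included. It places reads on the tree, shortlists individual genomes, and finds the mixture that minimizes depth-weighted absolute differences from your allele frequencies. It then prunes rare candidates and tries nearby ones. Only afterward should you add up the proportions, keeping the child and its aliased descendants out of the parent's total.

Report a combined figure if indistinguishable genomes fall in both groups. To see whether your split is recoverable, simulate known mixtures of real genomes and run both tools.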